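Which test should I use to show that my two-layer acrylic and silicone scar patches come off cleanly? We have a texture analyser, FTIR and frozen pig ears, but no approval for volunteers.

Use a 180° peel test from pig ear skin on your texture analyser, followed by ATR-FTIR of the peeled skin to look for residue. Peel force alone tells you how firmly the patch sticks, so you need the residue check to show clean removal.

Choose unscalded ears, thaw them, clip the hair and remove the outer skin. Fix it flat to a rigid plate with cyanoacrylate, blot it dry and bring it to about 32 °C. Apply strips 20 to 25 mm wide with a consistent roller weight, leave for 30 minutes and peel at 300 mm/min. Repeat with a dwell closer to the intended wear time, keeping the skin hydrated from below. Aim for six strips across at least three ears, each on a fresh site. A 90° peel is better if the backing is too stiff to fold.

Record the mean plateau force per width and photograph both surfaces, noting any adhesive transfer, edge residue or separation between layers. Take spectra at several spots before application and after removal. Silicone shows near 1260 and 800 cm⁻¹. Acrylic shows near 1730 cm⁻¹, but skin lipids overlap there, so compare with the untreated baseline. Include skin deliberately smeared with small, known amounts of each adhesive to show what you can detect.

If clean also means gentle, measure the protein removed on the patch with a stain or BCA assay, using an unused patch as the blank. Run a commercial silicone scar sheet and an acrylic medical tape alongside for comparison. Steel plates are better for routine batch checks, but predict skin behaviour poorly, and weighing is unreliable because moisture changes swamp the residue.

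Dusting the site with a little charcoal powder after FTIR makes sticky traces easy to photograph. Report the result as no detectable residue on excised pig skin, since comfort and performance on scars would still need volunteers.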